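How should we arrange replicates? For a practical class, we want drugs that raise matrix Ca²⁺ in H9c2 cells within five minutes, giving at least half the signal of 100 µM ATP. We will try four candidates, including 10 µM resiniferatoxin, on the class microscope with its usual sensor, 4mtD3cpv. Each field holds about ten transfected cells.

Before counting coverslips, consider whether any response could fall below detection, since repetition does little for a change that the probe barely registers. Resiniferatoxin is such a case. Its slow ER leak gives an early matrix rise that mito-R-GECO1 detects and 4mtD3cpv misses, probably because Ca²⁺ stays so near rest.

That would matter if you were asking whether any Ca²⁺ arrives. But your cutoff is half the ATP signal, and a rise too faint to see fails it anyway.

Keep 4mtD3cpv. Start with three independent transfections, each with two coverslips per candidate, vehicle and ATP. Average the cells within each coverslip, express peaks relative to that day's ATP response, and choose the drugs that clear half in every transfection.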